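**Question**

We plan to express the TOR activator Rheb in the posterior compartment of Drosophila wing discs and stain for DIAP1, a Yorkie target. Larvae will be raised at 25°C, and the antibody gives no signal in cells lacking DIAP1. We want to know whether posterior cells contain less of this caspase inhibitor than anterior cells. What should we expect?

**Model answer**

Cross-reaction is the usual worry, but the antibody's specificity is established. The design resembles those in which a treatment alters a downstream product and so misrepresents its regulator. Indeed, high TOR lowers both DIAP1 protein and bantam activity without detectably lowering Yorkie activity, so a claim about Yorkie would need transcriptional reporters and, ideally, enhancer occupancy.

That error requires the product to be standing in for something else. Here DIAP1 abundance is itself the question, and a decrease counts whatever its route.

Expect weaker posterior staining. Image both compartments with identical settings, compare them within each disc, and report the difference as a change in DIAP1 protein under Rheb expression.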